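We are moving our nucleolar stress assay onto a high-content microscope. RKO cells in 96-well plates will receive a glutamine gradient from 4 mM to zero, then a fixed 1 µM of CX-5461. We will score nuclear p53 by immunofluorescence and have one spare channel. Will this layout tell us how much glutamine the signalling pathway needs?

Cross the gradient with vehicle, 1, 3 and 10 µM drug, and use the spare channel for pre-rRNA FISH against the 5′ external transcribed spacer. When glutamine is scarce, 1 µM may never deplete pre-rRNA, leaving nuclei dim for p53 despite ongoing uL5/uL18 production. Roughly 10 µM can recover both effects, though your plates must confirm that.

At each glutamine level, find the lowest dose shifting both signals from matched vehicle wells. Suspect impaired signalling only where pre-rRNA drops without p53 following. Stain parallel wells for γH2AX, since DNA damage also raises p53.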